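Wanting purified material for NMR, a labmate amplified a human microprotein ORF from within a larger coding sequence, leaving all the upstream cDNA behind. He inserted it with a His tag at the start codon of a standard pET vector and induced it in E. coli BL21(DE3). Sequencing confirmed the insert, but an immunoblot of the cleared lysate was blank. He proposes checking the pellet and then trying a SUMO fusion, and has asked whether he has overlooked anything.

His plan is sound. Discarding upstream cDNA can matter when an internal ORF is expressed in mammalian cells, especially from a plasmid, because ribosomes scanning from the cap may overlook a start deprived of its native leader. His host is E. coli, whose ribosomes are positioned directly by the vector's Shine-Dalgarno sequence. There is no cap-dependent scanning here, and inserting the human leader would only separate that binding site from the start codon.

He should proceed with ordinary bacterial troubleshooting. First, he should run uninduced cells, induced whole cells, supernatant and pellet on a tricine gel, then transfer to a 0.2 µm membrane alongside a small His-tagged control. Signal in the pellet would indicate insolubility, for which overnight induction at about 18 °C is worth trying.

If whole cells are also negative while the control is visible, he should check for rare codons and move to the N-terminal SUMO fusion. It supplies a well-translated beginning, often protects short proteins from proteases, and can be cleaved off before NMR.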